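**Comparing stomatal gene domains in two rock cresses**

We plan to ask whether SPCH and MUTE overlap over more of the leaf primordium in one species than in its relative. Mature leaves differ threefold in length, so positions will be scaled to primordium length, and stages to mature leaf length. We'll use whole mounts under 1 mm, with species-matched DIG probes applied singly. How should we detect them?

**Best answer**

People will query the difference in leaf size, but your scaling already deals with it. The harder issue is that you're comparing ranges in populations that may be spread differently. A detector that misses loners will measure a compact population fairly and cut a diffuse one short, so using it on both doesn't cancel the bias. If one cress sprinkles SPCH cells toward its tip, you could erase a real difference in overlap or create a false one.

NBT/BCIP whole mounts can miss precisely those cells, making SPCH look confined to the base and largely apart from MUTE. This probably reflects lower sensitivity. The evidence is qualitative, and close relatives needn't be equally affected, so you can't correct for it afterward.

Use tyramide amplification for both species, single probes included. After a peroxide quench and blocking, run mouse anti-DIG, peroxidase anti-mouse and Alexa Fluor 488 tyramide, titrating against sense controls in each species. Stain walls for two days with 1% Calcofluor White in ClearSee. Take confocal stacks along the whole primordium, and calculate overlap from the scaled positions of individual positive epidermal cells.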